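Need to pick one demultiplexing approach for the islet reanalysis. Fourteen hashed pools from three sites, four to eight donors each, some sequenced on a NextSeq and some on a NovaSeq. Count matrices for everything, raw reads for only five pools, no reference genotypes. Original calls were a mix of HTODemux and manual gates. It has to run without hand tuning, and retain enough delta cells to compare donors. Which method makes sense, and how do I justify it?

I'd use deMULTIplex2, fitted separately to each pool with identical settings. It needs only count matrices, gives assignment probabilities, and tolerates background and varying tag depth. Separate fits also accommodate site and sequencer differences. HTODemux can overcall doublets at high depth, costing deeper pools good cells, though this is less certain for antibody tags than lipid ones.

1. Apply one permissive RNA filter, then supply raw counts for the hashtags actually used. Fix the acceptance threshold before comparing donors.
2. Validate on the five pools with reads. Souporcell, or cellsnp-lite with Vireo, separates donors from expression reads without reference genotypes. Match those clusters to hashtags using confident cells.
3. Report misassignment, retention, and false and missed doublets against the genetic calls, overall and for delta cells, alongside the original calls and demuxmix. The latter models tag counts against genes detected, which helps when cell types differ in size and staining. This is your justification, though you should state which sites, sequencers and tag depths it covers.
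4. Set the decision rule beforehand, for example the highest delta cell retention with under 2% donor disagreement. If demuxmix wins, use it for all fourteen. Either way, check that each pool's doublet fraction fits its loading and doesn't climb with tag depth.

Annotate cells before discarding negatives and doublets so you can see whether delta cells are being lost selectively. Identify them with HHEX and RBP4 as well as SST, since ambient hormone RNA is everywhere in islets.

Compare donors by pseudobulk, accounting for site and requiring roughly 20 delta cells each. If some fall short, exclude them from that comparison rather than loosening their thresholds.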